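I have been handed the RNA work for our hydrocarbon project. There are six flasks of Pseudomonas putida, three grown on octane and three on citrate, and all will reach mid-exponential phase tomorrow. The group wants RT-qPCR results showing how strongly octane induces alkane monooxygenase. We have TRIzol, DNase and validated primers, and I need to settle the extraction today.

Ordinarily I would use TRIzol, whose weakness is that it opens tough walls poorly. That matters for alkane degraders with a mycolic acid envelope, such as Rhodococcus and Gordonia. For those I would use 40 mg/mL lysozyme without detergent for an hour at 37 °C, then a silica column. But my flasks hold Pseudomonas, which is Gram-negative, has no mycolic acids and lyses readily. The long digestion would only give its transcripts time to change. I will extract with TRIzol as usual, treat with DNase and check a gel.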